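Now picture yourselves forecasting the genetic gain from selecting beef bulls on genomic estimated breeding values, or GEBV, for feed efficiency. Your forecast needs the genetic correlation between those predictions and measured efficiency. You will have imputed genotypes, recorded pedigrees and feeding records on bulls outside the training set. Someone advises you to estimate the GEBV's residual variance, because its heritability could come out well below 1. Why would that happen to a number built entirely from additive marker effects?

The cause is unsettled. Errors in genotyping, imputation or parentage could create variation that does not follow the pedigree, while weak pedigree links could push real genetic variance into the residual. The shortfall itself is real: in such cattle, estimated GEBV heritability can be as low as about 0.4. Fix the residual near zero and you will never see it. So, for these bulls, estimate the GEBV residual variance and the residual covariance by bivariate REML. Build your forecast on that fit's genetic correlation, and print the GEBV heritability beside it, with standard errors for both.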